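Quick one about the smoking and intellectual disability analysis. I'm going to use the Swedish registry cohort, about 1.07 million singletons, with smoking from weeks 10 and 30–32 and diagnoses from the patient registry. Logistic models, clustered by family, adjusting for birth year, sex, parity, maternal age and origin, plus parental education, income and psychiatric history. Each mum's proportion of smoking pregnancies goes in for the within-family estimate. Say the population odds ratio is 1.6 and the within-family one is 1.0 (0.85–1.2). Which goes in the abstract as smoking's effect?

The sibling comparison removes stable family confounding that your covariates miss, though it assumes one pregnancy doesn't influence the next. Could carry-over hide a real effect? Earlier smoking would have to harm a later, unexposed child nearly as much as direct exposure, which is implausible. Intellectual disability is also usually diagnosed after the next sibling's birth, leaving little scope for it to change smoking in that pregnancy. Neither route credibly turns 1.6 into 1.0.

Use the within-family odds ratio, 1.0 (0.85–1.2), as the effect estimate. Give 1.6 as the population association, probably reflecting familial confounding, and conclude that you found no evidence that smoking causes intellectual disability.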